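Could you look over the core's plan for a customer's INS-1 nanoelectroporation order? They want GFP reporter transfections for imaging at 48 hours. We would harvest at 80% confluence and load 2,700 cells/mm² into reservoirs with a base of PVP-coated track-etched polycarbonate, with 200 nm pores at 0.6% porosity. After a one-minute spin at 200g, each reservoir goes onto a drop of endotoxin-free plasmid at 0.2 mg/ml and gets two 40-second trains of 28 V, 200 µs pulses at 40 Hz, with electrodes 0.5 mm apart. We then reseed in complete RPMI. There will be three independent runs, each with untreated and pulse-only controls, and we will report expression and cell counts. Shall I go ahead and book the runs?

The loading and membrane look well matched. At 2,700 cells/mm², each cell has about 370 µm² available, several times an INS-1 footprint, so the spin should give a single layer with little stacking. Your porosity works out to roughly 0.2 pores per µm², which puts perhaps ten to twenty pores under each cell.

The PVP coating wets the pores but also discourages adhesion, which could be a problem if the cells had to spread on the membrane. Even without spreading, they may need to stick. What holds a cell against its pores once the centrifuge stops? If little does, current could pass around it, and the run would give healthy controls with almost no green cells.

General principles take me only as far as that suspicion. Limited experimental evidence suggests that INS-1 delivery tends to be very poor on PVP when pulsing directly follows the spin, and much better on alumina. Nobody could pick that material from your figures. Rapid sealing is the likely reason, and neither uncoated nor fibronectin-coated polycarbonate is a dependable substitute on this schedule.

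Please do not book the runs on these membranes yet. Obtain some with a coating of roughly 12 nm of alumina, and test both surfaces with labelled plasmid at your real spin-to-pulse delay. Reading uptake straight afterwards separates failed entry from later cell loss. If alumina delivers as expected, use it for all three runs with your existing controls and counts.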